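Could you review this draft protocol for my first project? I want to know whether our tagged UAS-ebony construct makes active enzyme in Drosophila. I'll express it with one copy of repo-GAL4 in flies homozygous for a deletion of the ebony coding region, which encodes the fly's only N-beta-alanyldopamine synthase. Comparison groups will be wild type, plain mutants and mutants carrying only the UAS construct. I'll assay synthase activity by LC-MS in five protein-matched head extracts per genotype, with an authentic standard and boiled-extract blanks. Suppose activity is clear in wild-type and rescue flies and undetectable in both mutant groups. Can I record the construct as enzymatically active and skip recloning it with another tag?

I need to establish whether the tagged protein can make N-beta-alanyldopamine. Restoring activity in a null background shows that, provided nothing else supplies the enzyme and the signal really is enzymatic product.

Residual Ebony would worry me with a weak allele, but the coding region is deleted and there is no second synthase. Both mutant groups confirm the lack of background. The authentic standard identifies the LC-MS peak, while boiled blanks account for nonenzymatic formation and product already present in the heads. Five protein-matched extracts are ample for distinguishing clear activity from none.

I notice there is no driver-only mutant group. That control matters for behavior, where GAL4 or its insertion can affect the readout, but GAL4 cannot catalyze this reaction or induce a deleted gene. The driver stock could contribute a wild-type ebony allele, especially as repo and ebony are both on the third chromosome, but the rescue flies are stated to be homozygous for the deletion, which excludes that.

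Could the expression site mislead me? Ebony needs a phosphopantetheine group attached to become active, so the host cells must supply that modification. Glia are where Ebony normally works in the head, and failure to activate it would give a negative result anyway. Overexpression might conceal a partial loss of efficiency caused by the tag, so I couldn't claim wild-type activity per molecule. The claim here is only that the construct makes active enzyme. Likewise, some tag cleavage is conceivable for any fusion, but nothing here suggests it, and the activity would still come from the construct.

With those results, I see very little risk of a false positive. I would run the protocol as drafted, record the construct as enzymatically active and skip the recloning.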